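A bag of antimicrobial premix sold by a veterinarian never appears on a feed mill's invoice. The dairy farmer may also leave it out of an interview, possibly because the treatment was brief. Invoices and interviews can then identify exactly the same herds as users while missing many others.

On a protein blot, antibodies from different suppliers can all light up the same wrong band, probably because they recognise overlapping parts of the target and stick to the same impostor. In both cases, the second test inherits the weakness of the first, so agreement adds little.

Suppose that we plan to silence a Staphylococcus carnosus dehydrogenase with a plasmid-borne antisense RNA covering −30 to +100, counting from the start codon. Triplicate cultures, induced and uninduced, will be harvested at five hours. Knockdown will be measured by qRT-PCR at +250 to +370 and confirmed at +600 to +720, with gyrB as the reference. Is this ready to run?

Both measurements are taken away from the place where the treatment acts, and both assume that its effect reaches them. If that assumption fails, they fail together. The two amplicons are our invoices and interviews, and a loss confined to the paired site is the sale that neither records. We could discard a working construct on two matching negatives.

In staphylococci, antisense can nearly abolish the signal at its binding site while the rest of the transcript barely changes, possibly because downstream RNA survives cleavage. Results differ between laboratories, so check for this before relying on the plan.

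Make the primary amplicon straddle the antisense boundary, with the forward primer at about +10 to +30 and the reverse at about +160 to +200. Two primers inside the targeted region would also amplify the antisense and its plasmid, but both lack this reverse site. Confirm that plasmid free of chromosomal DNA gives no meaningful product. Keep the downstream assays, report each separately, and read a fall in the straddling amplicon alone as a local effect on the RNA.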